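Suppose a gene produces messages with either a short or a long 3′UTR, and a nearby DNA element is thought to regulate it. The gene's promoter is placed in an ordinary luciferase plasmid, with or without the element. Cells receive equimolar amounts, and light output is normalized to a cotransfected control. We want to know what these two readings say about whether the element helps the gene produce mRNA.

A transcript must be cleaved and polyadenylated to be translated efficiently. Write activity as kTp, where T is transcription rate, p is the fraction processed, and k covers stability and translation. Let the element multiply transcription by t and weak-site processing by f.

At the plasmid's SV40 polyadenylation site, p is already near 1. Without the element, A ≈ kT, and with it, B ≈ kTt. Thus B/A ≈ t, and f appears in neither reading.

To expose f, replace SV40 with the gene's weak proximal site, using only about 100 bp to limit changes in k. Now C = kTp and D = kTtpf. It follows that D/C = tf and (D/B)/(C/A) ≈ f. Report both, because a fall in B raises the latter without any net gain.

The cancellation assumes that the element leaves k alone, so verify unchanged stability and start site, and look for reduced read-through. Few enhancers have been examined this way, so f may well be 1.

At the native gene, transcripts that pass the proximal site can still end distally. Isoforms can therefore shift at constant total mRNA, and both must be measured after perturbing the element.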